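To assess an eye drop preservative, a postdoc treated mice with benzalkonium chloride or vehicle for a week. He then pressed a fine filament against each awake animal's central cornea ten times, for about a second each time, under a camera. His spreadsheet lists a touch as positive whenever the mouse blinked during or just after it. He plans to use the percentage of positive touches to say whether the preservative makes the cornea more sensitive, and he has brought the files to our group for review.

The words "during or just after" cover two responses that can move in opposite directions. Soon after lacrimal gland removal, rat eyes can blink less while a filament presses yet blink so readily on its release that the total suggests hypersensitivity. The evidence is narrow, and it may not carry over to preservative-treated mice. However, benzalkonium chloride can damage corneal nerves and disturb the tear film, so he should check his own footage.

He should first code the files and choose a release window from a few pilot clips. Half a second is a provisional choice, to be shortened if spontaneous blinks often fall inside it. For each touch, he then finds the frame of first contact and the frame of separation. Closure beginning between them is a pressure blink, including one that pushes the tip off. A fresh closure in the window after separation is a release blink. Timing everything from contact would blur the two, since manual holds vary.

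Each touch now belongs to one of four classes: pressure only, release only, both or neither. With N valid touches, sensitivity is 100 × (pressure only + both) / N. The release-only score is 100 × release only / N, and the two add up to the combined score. He should present all three, treating the mouse as the unit of analysis.

Vehicle eyes should respond to roughly half the presses, so that either a gain or a loss can show. He also needs untouched windows of matching length to gauge spontaneous blinking.

If release blinks prove rare, his original percentages will serve. If treatment lowers the pressure score while raising the combined score, he should describe a weaker pressure response with more release blinking, leaving the cause of the latter open. Epithelial nerve density would be a useful comparison, but a strong capsaicin response would not validate the mechanical score.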